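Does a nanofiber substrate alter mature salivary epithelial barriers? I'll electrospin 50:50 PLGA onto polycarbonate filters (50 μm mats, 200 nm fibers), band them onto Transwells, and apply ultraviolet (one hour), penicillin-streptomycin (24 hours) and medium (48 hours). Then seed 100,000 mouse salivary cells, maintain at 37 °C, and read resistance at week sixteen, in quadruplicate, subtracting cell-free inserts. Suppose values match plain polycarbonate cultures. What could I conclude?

The comparison assumes that the cells are still sitting on nanofibers when resistance is read, so each step needs considering for its effect on the polymer. The polycarbonate is stable, and the antibiotics themselves should do little. Ultraviolet light, however, can cleave PLGA chains as well as sterilise them, and the two soaks start hydrolysis three days before seeding. Water also plasticises PLGA, lowering its glass transition to around incubator temperature, so fine fibers tend to shrink, swell and fuse within days. Banding holds the edges but cannot preserve this texture.

The largest effect comes from the medium itself. The 50:50 composition is the fastest-degrading common PLGA, typically losing its strength within a few weeks and most of its mass in roughly one to two months at 37 °C. Thin fibers release their acidic products readily, which can slow autocatalysis, but survival of the original architecture would require them to last about twice the usual lifetime despite irradiation and softening. By week sixteen, the mat will most likely be absent or reduced to fused remnants.

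The resistance measurement would not expose this loss. Cells can settle onto the underlying filter and maintain a continuous barrier as the polymer disappears. A porous mat contributes little resistance, and cell-free coated inserts degrade too, so the blanks would look normal.

Matching values would therefore show only that cultures started on PLGA end up with a resistance similar to those started on polycarbonate. They would not show that nanofibers have no effect on a mature barrier, because both groups would probably be growing on essentially the same surface. A useful test would follow resistance from confluence through the first few weeks, with electron microscopy of parallel inserts to confirm that fibers remain. If sixteen weeks is essential, a durable fiber such as polycaprolactone is needed, ideally alongside a flat porous control of the same polymer.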